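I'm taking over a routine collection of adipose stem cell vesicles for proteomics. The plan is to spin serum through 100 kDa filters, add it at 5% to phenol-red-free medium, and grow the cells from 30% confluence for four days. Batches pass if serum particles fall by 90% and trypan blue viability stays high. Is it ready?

We're grading a cleanup by how much it takes out, with no measure of what it spares. That rewards indiscriminate methods, because stripping out nearly everything scores very well.

These filters retain most serum protein, growth factors included, and trypan blue can't tell resting cells from dividing ones. A thin, stalled culture could pass, and we'd treat its meagre harvest as normal.

It isn't ready, then. Ultrafiltered serum can hold back stem cell growth at 5%, and even at twice that. PEG should match the depletion while leaving about quadruple the protein. I'll combine 40 mL of serum with 10 mL of 50% PEG 6000, keep it at 4°C overnight, centrifuge for 30 minutes at 1,500 × g, and use the sterile-filtered supernatant at 5%. Since that recipe isn't widely validated, passing will also require four-day cell counts comparable to those in untreated serum, and I'll check that our sample cleanup removes residual PEG, which interferes with mass spectrometry.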